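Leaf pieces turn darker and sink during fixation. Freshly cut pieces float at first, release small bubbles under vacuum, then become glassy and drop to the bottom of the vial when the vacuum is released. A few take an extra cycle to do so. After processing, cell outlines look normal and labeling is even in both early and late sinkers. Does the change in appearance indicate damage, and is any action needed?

No, this isn't damage, and you don't need to change anything. Darkening, turning glassy and sinking are the normal signs of successful vacuum infiltration.

A fresh leaf floats because the spaces between its mesophyll cells are full of air, which also scatters light and makes the tissue look pale and opaque. Under vacuum, that air expands and escapes as the bubbles you see. When you release the vacuum, the returning pressure pushes fixative into the spaces, which is why the pieces drop at that moment. With liquid in place of air, they scatter less light and look darker and translucent.

Pieces that need an extra cycle have just held on to their air a little longer, usually because of differences in size, thickness, hairiness or the amount of cut edge. Your normal cell outlines and even labeling in both early and late sinkers show that the delay isn't affecting the result, so you can process and analyze them together.

Carry on using sinking and a uniformly glassy appearance as your endpoint, and give any floaters another cycle. Release the vacuum slowly to be gentle on the tissue, and time the fixation from when the pieces have sunk so that batches stay comparable. If the odd piece stays up, tap the vial first, since a bubble clinging to the surface can float even a fully infiltrated piece.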